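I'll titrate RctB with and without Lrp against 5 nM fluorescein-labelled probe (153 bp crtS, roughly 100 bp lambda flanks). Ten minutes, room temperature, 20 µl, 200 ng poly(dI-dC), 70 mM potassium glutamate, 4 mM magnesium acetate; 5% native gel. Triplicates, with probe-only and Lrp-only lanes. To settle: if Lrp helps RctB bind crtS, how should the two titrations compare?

Let's start with what changes between our two titrations. The probe, competitor, buffer and gel are shared, so Lrp is the only intended difference. Could it give us extra shifting that has nothing to do with crtS?

Either protein might stick to the lambda flanks or the label, and that wouldn't necessarily cancel, since two proteins can cover more DNA than one. But we have roughly 20 ng of probe against 200 ng of poly(dI-dC), so the flanks are outnumbered about fifteenfold. They would need a strong accidental site to compete, and a single fluorescein is an unlikely binding target. We might see smearing at the highest protein concentrations, but it is unlikely to drive the comparison. A flank-only probe would confirm specificity if we wanted that separately.

We could also mistake Lrp's own shift for RctB binding. That could be substantial if we scored only the loss of free probe, but our Lrp-only lane shows where that complex runs and how much forms. We therefore count the RctB-containing species, including any supershift above the Lrp band, as a fraction of the whole lane.

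So if Lrp helps, we should see RctB-containing complexes at lower RctB concentrations with Lrp present, and more of them at each subsaturating concentration. The binding curve moves left, with a lower apparent half-saturation point, probably alongside a slower band containing both proteins. If RctB alone binds weakly, its curve may never reach a plateau. The design can show this as it stands.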